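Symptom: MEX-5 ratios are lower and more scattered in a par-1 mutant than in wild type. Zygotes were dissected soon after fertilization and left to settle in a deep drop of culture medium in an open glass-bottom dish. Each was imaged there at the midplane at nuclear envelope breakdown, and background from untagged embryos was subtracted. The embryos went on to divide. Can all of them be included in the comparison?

Yes. Young embryos need excluding when a mount squeezes them during polarity establishment, as a coverslip on agarose does, because weak mutants can then give variable results. These embryos lay in an open dish with nothing pressing on them, so their early collection gives no such reason to drop them.

Analyze the full set as usual. Plot each embryo's background-corrected anterior-to-posterior ratio, report the mean and spread for each genotype, and compare means with a method that allows unequal variances, such as Welch's test. Report the wider mutant scatter as part of the result.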